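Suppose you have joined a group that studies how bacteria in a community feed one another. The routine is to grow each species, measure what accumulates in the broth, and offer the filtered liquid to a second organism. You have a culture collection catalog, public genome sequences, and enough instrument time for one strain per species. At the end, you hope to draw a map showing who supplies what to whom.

Your first instinct will be to buy the type strains. Yet a type strain anchors a name, and it may have lost the very activity you are mapping. Take Gardnerella vaginalis ATCC 14018. It secretes no detectable formate, probably because of a premature stop codon in its pyruvate formate-lyase gene, though that link is unproven. UPII 315-A makes formate, as other Gardnerella do, and an Eggerthella-like neighbor consumes it. Pick the type strain and that arrow vanishes from your map.

So begin by writing down the enzymes behind each product. For formate, you need pyruvate formate-lyase and its activating enzyme. For lactate, look for lactate dehydrogenase, and for acetate, phosphate acetyltransferase and acetate kinase. Compare genomes to learn what is usual in the species.

Now comes the step that matters most. Open each candidate's own reading frames and look for stops, frameshifts and truncations, because a ruined gene can still score well in a search. Choose a correctly identified strain with intact genes and demonstrated secretion. Fame only settles ties.

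Before making large batches, measure products from three anaerobic cultures at about 48 hours, subtracting matched blank medium. If formate is low, try roughly 10 and 100 mM pyruvate, watching for growth inhibition. To check its source, add 1 mM sodium hypophosphite, which inhibits the lyase. Expect most of the formate to disappear while growth barely suffers. You can see why a cloudy tube proves so little.

Then include recipients with a consuming enzyme, such as formate dehydrogenase. Compare formate and pH in inoculated and mock-inoculated sterile filtrate, giving slow growers about five days. Assess benefit separately through viable counts with and without 20 mM formate.

Our knowledge rests on few isolates in rich media, so test more before generalizing yields, and do not project culture concentrations onto the host.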